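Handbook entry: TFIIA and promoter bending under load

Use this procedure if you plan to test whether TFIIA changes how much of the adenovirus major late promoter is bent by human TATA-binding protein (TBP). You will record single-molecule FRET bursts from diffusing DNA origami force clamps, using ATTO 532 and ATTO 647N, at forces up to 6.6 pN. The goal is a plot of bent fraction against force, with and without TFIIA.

1. Measure the identically labelled free duplex alone, with TBP, and with TBP plus TFIIA. Clamps with protein show additional density at efficiencies around 0.4–0.5 that duplexes lack. This comparison exposes its dependence on origami, which bare clamps cannot do.

2. Fit bare clamps with one Gaussian to locate the unbent peak.

3. Fit normalised protein-containing clamp histograms with unbent, middle and bent Gaussians, so that the outer peaks do not absorb the middle counts.

4. Take replicates with clearly separated outer peaks, covering weak to strong bending, and fit them with the middle term removed, held and floating. Holding an area that actually changes could imitate or mask a TFIIA effect.

5. Hold the middle area at one value if the duplex lacks it, the floating areas agree within replicate error and your conclusion survives each fit. Otherwise, report how the answer depends on the fit.

6. Give the middle term no state name, because its origin is unresolved. Tabulate it separately, and plot the bent area divided by the sum of the two outer areas.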